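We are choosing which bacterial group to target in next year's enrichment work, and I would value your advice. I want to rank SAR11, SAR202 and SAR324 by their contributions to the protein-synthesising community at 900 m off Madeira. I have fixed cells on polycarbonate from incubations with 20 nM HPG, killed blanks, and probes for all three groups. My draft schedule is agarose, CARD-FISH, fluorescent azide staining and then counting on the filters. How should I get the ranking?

Your schedule could demote whichever group has the faintest cells. Standard azide finds roughly half the positives, while prior embedding about doubles background.

Start with the copper click reaction on untreated wedges, using 5–10 µM fluorescent picolyl azide for 30 dark minutes. Wash, dry, and only then embed in 0.1% low-melting agarose, permeabilise and hybridise. Transfer cells onto 3% gelatine-coated glass for threefold lower background. Using a blank-based threshold, rank groups by probe-positive, HPG-positive cells divided by all HPG-positive cells. This full combination is unvalidated, so first confirm that cells and fluorescence survive it.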